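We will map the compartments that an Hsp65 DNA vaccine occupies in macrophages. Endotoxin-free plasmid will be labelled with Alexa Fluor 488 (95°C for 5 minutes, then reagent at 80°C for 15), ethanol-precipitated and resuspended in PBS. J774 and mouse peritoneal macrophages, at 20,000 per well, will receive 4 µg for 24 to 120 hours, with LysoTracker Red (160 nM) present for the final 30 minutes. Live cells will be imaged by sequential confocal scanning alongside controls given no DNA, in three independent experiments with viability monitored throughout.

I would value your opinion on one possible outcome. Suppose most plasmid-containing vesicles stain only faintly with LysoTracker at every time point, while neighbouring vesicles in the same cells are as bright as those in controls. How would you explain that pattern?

LysoTracker is a weak base that accumulates in acidic compartments. Bright neighbouring vesicles show that the probe entered these cells and that they can still acidify normally, so the cause of faint staining must be local to the vesicles holding plasmid.

One candidate is the label itself. To explain the pattern, it would have to neutralise the lumen or suppress most of the red emission. Alexa Fluor 488 is an anionic, membrane-impermeant dye that neither shuttles protons nor buffers appreciably at lysosomal pH, so it is unlikely to oppose proton pumping for days. Energy transfer would run from green to red, which would not dim LysoTracker, and sequential scanning excites the red probe separately. Label interference is therefore unlikely.

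Another concern is that green fluorescence may increasingly mark degraded DNA by 120 hours. However, fragments in ordinary degradative lysosomes would coincide with bright LysoTracker staining. Degradation limits claims that the plasmid remains intact, but does not explain the faint signal.

The likeliest explanation is that the labelled DNA occupies weakly acidified vesicles, while the rest of the lysosomal system remains normal. Persistence from 24 to 120 hours is far longer than ordinary transit through early endosomes, suggesting that these vesicles mature or acidify poorly, or that the DNA is sorted into a less acidic compartment. The images alone would not show that the DNA actively blocks acidification. Rab5 and LAMP1 staining would help distinguish arrested early endosomes from late compartments with a raised pH.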